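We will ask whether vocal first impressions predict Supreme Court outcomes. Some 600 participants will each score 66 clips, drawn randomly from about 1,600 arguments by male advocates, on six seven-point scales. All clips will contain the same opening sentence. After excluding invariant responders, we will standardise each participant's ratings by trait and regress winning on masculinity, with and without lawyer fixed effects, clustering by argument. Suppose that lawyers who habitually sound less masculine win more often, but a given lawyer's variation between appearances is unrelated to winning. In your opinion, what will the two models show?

The pooled model should show a negative masculinity coefficient, and the fixed-effects model a coefficient near zero, because lawyer effects absorb the habitual differences that carry the association.

Could standardising within participants distort this? It does reduce the influence of raters who use the whole scale relative to those who use little of it. To manufacture or reverse an association, however, rating style would have to track which lawyers or outcomes people heard. Clips are assigned randomly, each receives roughly 25 ratings, and 66 clips give a reasonably stable mean and spread per rater. Standardising therefore mainly changes the units.

The expected contrast holds, with masculinity predicting outcomes between lawyers but not within them.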